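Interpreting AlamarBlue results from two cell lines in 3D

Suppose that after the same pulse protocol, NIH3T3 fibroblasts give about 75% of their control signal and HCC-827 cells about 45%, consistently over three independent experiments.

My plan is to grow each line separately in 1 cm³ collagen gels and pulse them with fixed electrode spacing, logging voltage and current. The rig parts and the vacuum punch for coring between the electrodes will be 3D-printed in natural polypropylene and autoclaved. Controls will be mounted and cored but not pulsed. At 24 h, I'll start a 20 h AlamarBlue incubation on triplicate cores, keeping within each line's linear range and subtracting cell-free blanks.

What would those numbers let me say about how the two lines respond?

Consider what a cell between your electrodes goes through. Its membrane opens during the pulses, calcium enters and ATP leaks out. Over the next minutes it reseals or fails to, and over the following hours it recovers or dies. By 24 h most of that is settled, so the dye meets mainly survivors, which keep metabolising and may divide until you read at 44 h.

Those cells also touch printed polypropylene, which could conceivably harm them. However, unpigmented polypropylene is quite inert, tolerates autoclaving and makes only brief contact. Your controls meet the same rig and punch, so any leachate would have to sensitise one line strongly to pulsing to create a 30-point gap. That is unlikely.

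Regrowth deserves more thought, since NIH3T3 cells generally divide faster. Normalising each line to its own control cancels ordinary growth, though. To turn 45% into 75%, pulsed fibroblasts would need roughly three-quarters of a doubling more than their controls within two days. Some catch-up is possible if controls become crowded, but it is unlikely to explain the whole difference.

You could therefore say that HCC-827 is more affected than NIH3T3 by this protocol in collagen, losing about 55% of its metabolic signal against 25%, provided the logs show comparable delivery. Fewer surviving cells is the likeliest explanation, although the numbers combine death, recovery and growth, so exact kill fractions would need live/dead counts. The finding applies to these two lines, which differ in species and tissue, and does not establish general tumour selectivity.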